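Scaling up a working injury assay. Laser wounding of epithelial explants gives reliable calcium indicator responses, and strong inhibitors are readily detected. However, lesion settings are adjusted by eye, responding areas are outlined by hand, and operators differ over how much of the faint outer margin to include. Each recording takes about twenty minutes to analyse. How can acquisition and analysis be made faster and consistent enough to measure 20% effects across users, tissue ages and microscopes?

Automate the outlining first, since that removes both the twenty minutes and the disagreement, and you can develop it on existing recordings. In Fiji or Python, register the frames, subtract background, smooth over a fixed distance in microns and calculate ΔF/F. Count pixels that exceed baseline by about three standard deviations for three consecutive frames and connect to the wound, excluding the lesion itself. Have the script save an overlay that operators accept or reject, blind, against written rules.

Thresholded area still depends on noise, so a better microscope will report a bigger wave. For the primary measure, I'd average ΔF/F in concentric rings and take the radius where the response falls to half its maximum, which largely avoids the faint margin. Report amplitude alongside it to catch uniform suppression, and use sectors if spread is asymmetric. Tune on twenty or thirty varied recordings, check on a separate set, then freeze the settings.

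If these are cochlear explants under two-photon imaging, the faint margin may not all be calcium. That epithelium can brighten without indicator, with similar timing, and the purinergic blocker PPADS reduces this too. Before fixing thresholds, wound a few indicator-free explants identically for each age and microscope, with and without inhibitor, and check that your responses and drug effects clearly exceed theirs in raw ΔF.

Replace adjustment by eye with a calibration for each microscope and tissue age. Run a power series, choose a dose that reliably produces the same lesion diameter, and lock duration, depth and target size. Check power at the objective each session. Measure lesions with propidium iodide or transmitted light, and never tune to the calcium response, which would erase real effects. Save presets with matched pixel size, about 2 to 5 frames per second and 20 seconds of baseline, and fix temperature and loading.

Run randomised vehicle controls in every session, ideally from the same animal, and express effects relative to those. Analyse log values with animal and session as random effects, checking whether the treatment effect differs with age.

Before scaling up, have each user test vehicle against an inhibitor dose giving roughly 20% inhibition. If paired differences have a standard deviation of 15%, about seven animals give 80% power, rising to about fifteen at 25%. Specify which 20% you mean, because a 20% fall in area is only about 11% in radius.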